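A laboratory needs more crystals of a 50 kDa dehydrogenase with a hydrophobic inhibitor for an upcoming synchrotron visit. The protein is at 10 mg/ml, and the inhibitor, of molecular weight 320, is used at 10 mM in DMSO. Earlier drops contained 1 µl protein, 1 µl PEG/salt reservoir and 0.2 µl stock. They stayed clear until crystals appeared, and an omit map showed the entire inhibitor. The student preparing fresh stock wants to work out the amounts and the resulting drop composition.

The calculation follows from what happens on mixing. Each component keeps its amount while spreading through a larger volume, so its starting concentration is its stock concentration multiplied by the volume added and divided by the total volume.

This applies to the solvent too. Neat DMSO becomes a minor part of a salty aqueous solution, and a hydrophobic ligand can then precipitate enough to block crystal growth. That would be a reason to try a vehicle based on a surfactant such as Cremophor EL. Here, however, the same drops stayed clear and produced crystals with inhibitor bound. DMSO works in this system and should be kept.

1. Find the stock volume. One milligram of a compound of molecular weight M contains 1,000/M micromoles. At 10 mM, each micromole occupies 100 µl, so the volume is 100,000/M microliters. For M = 320, dissolve 1 mg in 312.5 µl DMSO.

2. Assemble the drop. Mixing 1 µl protein with 1 µl reservoir and adding 0.2 µl stock gives 2.2 µl.

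3. Calculate what the stock contributes. The inhibitor starts at 10 × 0.2/2.2, or 0.91 mM, and DMSO starts at 100 × 0.2/2.2, or 9.1% by volume.

4. Calculate the protein concentration. Dividing 10 g/l by 50,000 g/mol gives 0.20 mM, which becomes 0.091 mM after multiplication by 1/2.2.

5. Take the ratio. The inhibitor is in tenfold nominal excess over protein chains. Loss of water during equilibration concentrates both together.

6. Equilibrate over the same reservoir at the same temperature as before, setting enough replicate drops to supply the visit.

7. Check an omit map for each new data set, as for any ligand complex, before modeling the inhibitor.

The student can therefore repeat the established setup with the fresh DMSO stock.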